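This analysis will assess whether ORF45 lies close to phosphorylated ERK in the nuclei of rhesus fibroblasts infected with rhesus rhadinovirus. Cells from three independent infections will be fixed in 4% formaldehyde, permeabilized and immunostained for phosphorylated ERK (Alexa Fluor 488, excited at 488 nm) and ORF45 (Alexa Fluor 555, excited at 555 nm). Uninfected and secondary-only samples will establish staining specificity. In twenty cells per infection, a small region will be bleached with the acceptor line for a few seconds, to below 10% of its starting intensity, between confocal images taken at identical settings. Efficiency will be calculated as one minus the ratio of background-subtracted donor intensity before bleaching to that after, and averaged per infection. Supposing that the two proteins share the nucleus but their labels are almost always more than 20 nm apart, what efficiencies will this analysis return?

Your calculation reports how much the donor brightens once the acceptor is gone, so the starting point is how much quenching there was to relieve. This pair has a Förster radius of roughly 7 nm, and transfer falls with the sixth power of distance, giving about 0.2% at 20 nm and less beyond. Several acceptors on nearby antibodies could raise that a little, but sharing a nucleus produces no appreciable transfer in itself.

I would consider whether the bleach could also damage the donor, which would dim the second image and push the efficiency negative. Alexa Fluor 488 absorbs very little at 555 nm and is fairly photostable, so a few seconds on that line should largely spare it. Taking the two images at 488 nm might cost roughly a percent or two, which would shift the result by about the same amount without changing its meaning.

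The opposite error would arise if bleached acceptor turned into something that fluoresces in the donor channel. To mimic a convincing efficiency of 10%, that product would have to supply a tenth of the final green signal. This is unlikely with reasonably balanced staining, and would mainly matter if the donor were very dim beside an intense acceptor. Bleaching an acceptor-only sample would show it directly, while unbleached nuclei in the same images will reveal any imaging loss.

You should get efficiencies close to zero. Individual cells will scatter a few percent either way, and the three infection means should lie within roughly two or three percentage points of zero, perhaps slightly negative. The acceptor will vanish from the bleached region with no appreciable donor brightening, correctly indicating that the labels are not close despite their overlap in the confocal images.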